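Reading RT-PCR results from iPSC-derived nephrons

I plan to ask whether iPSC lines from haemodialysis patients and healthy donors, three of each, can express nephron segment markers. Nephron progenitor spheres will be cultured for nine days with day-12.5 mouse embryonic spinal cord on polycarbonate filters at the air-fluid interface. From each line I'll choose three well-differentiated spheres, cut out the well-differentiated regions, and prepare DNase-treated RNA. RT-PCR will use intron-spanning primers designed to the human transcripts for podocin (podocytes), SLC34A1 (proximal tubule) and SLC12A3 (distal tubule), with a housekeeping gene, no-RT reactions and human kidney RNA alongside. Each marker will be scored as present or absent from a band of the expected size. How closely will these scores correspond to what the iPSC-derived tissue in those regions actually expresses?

Let's follow the RNA from the filter to the band. When we cut out a region, we probably bring some mouse spinal cord along, and primers designed to human sequences can amplify mouse counterparts at the same size. But a false marker band needs mouse tissue that expresses that marker. Podocin, SLC34A1 and SLC12A3 are strongly kidney-restricted, so cleanly dissected cord is an unlikely source. It could contribute to the housekeeping band, but should be a minor part of a trimmed sample.

Next we extract and reverse-transcribe. DNase, intron-spanning primers and no-RT reactions deal with genomic DNA, while kidney RNA shows that each assay works. What could we lose? A scarce transcript may fall below detection, particularly SLC12A3, since distal segments mature late. Choosing well-differentiated regions helps here, and suits a question about whether lines can express these markers.

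So we should expect the scores to correspond closely to what the human tissue in those regions expresses. A band supports expression, while a blank, most likely for SLC12A3, means undetected at day nine. A cord-only lane would be cheap confirmation. We can compare capability across the six lines, though these selected pieces won't measure differentiation efficiency.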